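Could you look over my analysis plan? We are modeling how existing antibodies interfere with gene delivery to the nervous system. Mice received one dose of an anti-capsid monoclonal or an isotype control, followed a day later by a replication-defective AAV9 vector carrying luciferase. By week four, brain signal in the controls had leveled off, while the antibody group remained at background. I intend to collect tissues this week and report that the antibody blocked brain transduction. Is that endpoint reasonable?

Go ahead and collect the tissues at week four. Your controls have reached stable expression, so this is a suitable time to compare the groups.

Clear early scans can mislead when a single antibody dose is holding back a replicating neurotropic virus. Surviving virus can rebound weeks later and kill after two months or more. Labs report mixed results on that, so anyone using such a model should check with months of observation. Your vector is replication-defective, however. It cannot multiply in peripheral tissue and seed the brain as antibody declines, so there is no relapse to wait for.

Use the usual analysis. Draw the same brain region of interest for every mouse, keep the interval between substrate injection and imaging consistent, and compare photon flux with the animal as the experimental unit. Measure vector genomes in the harvested brains by quantitative PCR, since background light does not prove zero delivery. Then report that the antibody reduced brain transduction below the imaging detection limit at the doses tested.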